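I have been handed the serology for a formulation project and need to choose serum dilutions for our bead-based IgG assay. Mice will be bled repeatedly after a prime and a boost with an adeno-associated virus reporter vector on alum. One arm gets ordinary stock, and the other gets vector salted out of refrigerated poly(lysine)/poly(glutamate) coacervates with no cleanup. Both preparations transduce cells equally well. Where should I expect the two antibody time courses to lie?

Most people would assume overlapping curves and pick one dilution for both arms, perhaps diluting the coacervate sera further because polycations can be adjuvants. I should plan for that arm to run lower. Transduction tells me that capsids enter cells, but the syringe also holds both polypeptides. They might hide dominant epitopes while sparing receptor sites, or occupy the alum. The release salt might disturb adsorption too. Reading IgG on beads changes none of this.

I will therefore run full dilution series, starting concentrated enough to catch weak responses, on beads bearing never-encapsulated capsids. I will ask for matched capsid and alum doses, plus arms receiving free vector in release solution with and without polypeptides. At a bleed chosen in advance, I will calculate the ratio of geometric mean titers, coacervate over free, and call the response preserved only if the lower confidence bound exceeds our preset margin.

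This expectation rests on thin evidence from a different parvovirus, and the mechanisms are unproven. Our own pilot must supply the size of any gap.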